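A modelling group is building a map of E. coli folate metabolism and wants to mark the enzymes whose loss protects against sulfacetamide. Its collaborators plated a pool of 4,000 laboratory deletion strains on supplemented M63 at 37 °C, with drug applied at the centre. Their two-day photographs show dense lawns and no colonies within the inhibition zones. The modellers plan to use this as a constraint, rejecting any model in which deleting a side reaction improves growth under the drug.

The obvious approach enters each missing colony as "no benefit", but this assumes that a protected cell has had time to become visible. Consider what a colony requires.

First, the strain must land where selection acts. Its expected number of cells there is

n = (cells plated / strains) × (selective band area / plate area).

Spreading ten million cells on a 10 cm plate, with a band of roughly 200 mm² inside the zone edge, gives n of about 60.

Second, a cell must multiply to something like a million, which takes about twenty doublings. With local doubling time T,

time to visibility ≈ lag + 20T.

A 48-hour photograph therefore misses cells with T much above two hours, however large n is. If partial inhibition stretched T to six hours, for illustration, the colony would need five days. Neither the lawn nor drug-free growth measures this T. Sulfonamide-resistant mutants can be delayed by days in this way, whereas two days usually suffices for other classes. They include deletions of enzymes that divert folate intermediates, so the proposed constraint could reject the correct models.

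It follows that the photographs are inconclusive and the plates should be scored at seven days. Waiting also allows spontaneous mutants and growth from fading inhibition, so incubate parent-only plates equally long. The week is a working figure from one species and medium, and the minimum is unknown. Check it by following library counts minus control counts until they level off.

Chance survivors rarely share a deletion, so sequence up to about 48 colonies per plate and require two separate colonies per gene. Mix each candidate 1:500 with its parent, repeat for seven days, and test four zone colonies. Three or four recoveries justify marking that enzyme on the map. Leave undetected genes unconstrained, since tiny effects, essential genes and deletions affecting neighbours can still be missed.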